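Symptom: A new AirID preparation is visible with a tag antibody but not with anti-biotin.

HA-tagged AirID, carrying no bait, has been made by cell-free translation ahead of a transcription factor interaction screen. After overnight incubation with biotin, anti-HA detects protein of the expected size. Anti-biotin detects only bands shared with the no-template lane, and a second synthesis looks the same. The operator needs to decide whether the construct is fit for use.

Active AirID gives no detectable self-biotinylation band when it is unfused. The enzyme-only check familiar from BioID and TurboID therefore cannot separate good preparations from dead ones. A shortage of accessible lysines is one possible reason. Evidence is limited, and trace labelling might appear with more biotin or more sensitive detection.

Remedy: Read activity from the labelling of another protein.

1. Use the anti-HA blot to confirm expression and mark the enzyme's position, roughly 35 kDa plus tags.
2. Incubate the enzyme with biotin, ATP and a protein bearing the BirA acceptor peptide, AviTag. Pick one of a clearly different size and include a no-enzyme reaction. An enzyme-dependent biotin band at the substrate's size demonstrates catalysis. It does not demonstrate proximity labelling, because wild-type BirA also gives it.
3. Fuse AirID to a bait with a known partner, such as p53 with MDM2. Mix fusion and partner for one hour at 26 °C, add 500 nM biotin and incubate for three hours. Blot and inspect the partner's position.
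4. In parallel, substitute free AirID for the fusion in one reaction and a non-interacting protein for the partner in another. Add a binding mutant or inhibitor if available, and retain the no-template lane to identify endogenous bands. Settle on a time that labels the partner clearly while the controls stay near background.

Interpretation: If substrate and partner are both labelled and the controls are clean, proceed with the screen. If only the substrate is labelled, examine binding, fusion orientation and lysine accessibility. If neither is labelled despite good expression, suspect the enzyme, biotin or ATP.

An AirID–bait fusion can itself become biotinylated, so a band at its size is no fault. Keep the free-AirID control if the screen moves into cells, where it can label other proteins at 50 µM biotin.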